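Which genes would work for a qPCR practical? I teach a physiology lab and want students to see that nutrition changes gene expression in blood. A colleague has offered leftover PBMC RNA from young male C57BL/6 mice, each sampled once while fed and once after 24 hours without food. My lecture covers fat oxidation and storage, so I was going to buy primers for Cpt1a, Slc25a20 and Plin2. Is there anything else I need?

Change the order to Srebf1, Insig1 and Scd1, and have the class predict a decrease.

Your choices are PPARα targets, which do rise in the PBMCs of fasting people. In mouse PBMCs at 24 hours, however, Cpt1a and Slc25a20 don't clearly increase and Plin2 goes down, for reasons nobody has established. Your students could conclude that the mice had eaten. Repression of SREBP-1-driven lipid synthesis, which follows the drop in insulin, is a better readout.

Include two stable reference genes. Students should subtract the mean reference Ct from each target Ct to get ΔCt, subtract each mouse's fed ΔCt from its fasted ΔCt to get ΔΔCt, and calculate 2^(−ΔΔCt). All three genes should come out below one. Combine the class results, since a mouse that starts low tends to fall less.

The evidence is limited and labs don't all agree, so run a plate yourself before term. Check that the fed signal leaves room to measure a fall, and ask your colleague for weight, glucose and ketone records confirming the fast.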